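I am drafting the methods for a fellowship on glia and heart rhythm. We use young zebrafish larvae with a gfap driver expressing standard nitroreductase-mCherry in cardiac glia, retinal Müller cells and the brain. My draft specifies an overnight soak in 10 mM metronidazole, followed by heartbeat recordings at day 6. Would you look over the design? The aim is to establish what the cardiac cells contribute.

Your soak would hit all three populations, making any rhythm change ambiguous. Replace it with caudal vein injection of drug or vehicle during days 3 to 5. This route can deplete heart cells without detectable retinal loss, plausibly because the heart is exposed first. Tell reviewers that a body-wide average can miss that local peak, and that reaching the brain does not imply ablating it. Quantify heart and retinal fluorescence at day 6, lowering the dose if both drop. Because support is limited to one line, include brain imaging and confirmation by laser ablation.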